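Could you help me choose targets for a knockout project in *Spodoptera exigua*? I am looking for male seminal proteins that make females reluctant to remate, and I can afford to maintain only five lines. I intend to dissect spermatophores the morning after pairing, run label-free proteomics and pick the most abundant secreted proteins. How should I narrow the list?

Most people would begin by crossing off everything found in virgin females. That can eliminate real seminal proteins made by both sexes while retaining female proteins induced by mating. By morning, some male proteins may also have nearly vanished. You could spend months on the wrong genes, so change the collection first.

Let virgins couple for five minutes in the dark period, then gently part them. The male will finish his spermatophore without her. Keep him in a clean cup, take the completed structure with clean forceps, freeze it immediately and extract with protease inhibitors. Practise on a few pairs to learn the timing and yield, accepting only undamaged specimens whose bulb, neck and filling match fresh natural ones.

Include semi-tryptic peptides before ranking. Cleavage continues outside the female, apparently through his own proteases, so processed candidates could otherwise be undercounted.

Choose abundant secreted proteins also present in virgin male tracts and freshly dissected natural spermatophores, and use virgin female tracts to flag possible carryover. These checks matter because proteome-wide equivalence to natural spermatophores is untested.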